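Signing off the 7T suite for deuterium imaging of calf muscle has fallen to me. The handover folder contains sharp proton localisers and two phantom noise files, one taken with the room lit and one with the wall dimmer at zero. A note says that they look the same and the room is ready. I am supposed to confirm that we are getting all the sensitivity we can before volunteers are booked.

What would those files look like if the lighting electronics emitted all the time? They could match, just as they do now. A dimmer at zero may leave the supplies live, so I am missing the recording that matters, with the circuit dead at its breaker.

Facilities can show me that breaker, perhaps among the technical room cabinets. I need their permission, plus assurance that the intercom, emergency lighting, ventilation and oxygen monitor are unaffected.

I will redo both conditions alongside breaker off, for several rounds, with the phantom in, door closed, transmitter idle, and gain and bandwidth untouched. For every channel I will view the spectrum and divide the standard deviation by its breaker-off counterpart, and I will check covariance too. Squaring that ratio gives the averaging penalty, so 1.4 would roughly double scan time.

Support for this comes from a single site, and our dimmer may turn out fine. Until it does, my sign-off requires the breaker off for prescans, phantoms and imaging, with volunteers forewarned and monitored, and lighting restored before they get up.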